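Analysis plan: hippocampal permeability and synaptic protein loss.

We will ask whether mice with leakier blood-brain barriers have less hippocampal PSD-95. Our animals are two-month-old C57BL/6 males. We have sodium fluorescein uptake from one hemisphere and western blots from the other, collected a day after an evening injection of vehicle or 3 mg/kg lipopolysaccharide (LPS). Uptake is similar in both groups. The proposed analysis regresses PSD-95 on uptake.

A flat regression would be misread as evidence that leak spares synapses, when these mice barely leaked. Escalating to 5 mg/kg risks deaths, leaving only survivors to analyze. We will therefore prepare new animals with 2 mg/kg LPS intraperitoneally, one hour after lights-off on two consecutive days, and measure uptake 24 hours after the second injection. Repeating the lower dose should produce dependable leak with very few losses. Because results differ among laboratories, the regression will wait until a small cohort confirms survival and uptake above time-matched vehicle controls.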